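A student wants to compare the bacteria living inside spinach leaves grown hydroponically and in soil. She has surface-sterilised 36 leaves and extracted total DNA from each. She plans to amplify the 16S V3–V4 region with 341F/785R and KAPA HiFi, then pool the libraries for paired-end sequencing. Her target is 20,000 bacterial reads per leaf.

Question 1: Why will her plan fall short, and what redesign helps?

Answer: Organelle sequences will swamp the bacteria. She should align spinach's organelle genes and end the reverse primer on a conserved bacterial base that mismatches chloroplast. This can nearly eliminate chloroplast reads without blockers. She needs another approach if no such position exists or a database check shows that important taxa would be lost.

Question 2: What must she decide before ordering?

Answer: She must either request a phosphorothioate bond between the two 3′-most bases or use non-proofreading Taq. Otherwise, she should expect KAPA HiFi to edit away the mismatch, restoring chloroplast amplification. The evidence is mixed, but one unexplained exception in grapevine galls offers no assurance.

Question 3: What bacterial yield can she assume?

Answer: She can assume none until she sequences a few extracts with both primer designs. Even for grapevine galls, 30–90% bacteria, with mostly mitochondria left over, is provisional and requires confirmed suppression. Healthy leaves may give much less. She should allocate 20,000 × 1.5 / f pairs per leaf, where f is her lowest pilot bacterial fraction and 1.5 covers uneven pooling.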